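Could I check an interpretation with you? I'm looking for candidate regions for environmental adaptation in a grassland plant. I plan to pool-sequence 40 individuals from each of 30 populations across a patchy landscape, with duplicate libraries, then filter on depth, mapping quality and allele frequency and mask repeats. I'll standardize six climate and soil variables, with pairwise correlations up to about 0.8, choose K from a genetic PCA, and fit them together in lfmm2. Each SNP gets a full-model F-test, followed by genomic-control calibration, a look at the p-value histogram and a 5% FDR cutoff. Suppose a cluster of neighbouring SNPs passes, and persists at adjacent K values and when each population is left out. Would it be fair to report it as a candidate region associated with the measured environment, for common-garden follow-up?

Let's start with what else separates these populations besides climate and soil. The obvious answer is ancestry, since drift and restricted dispersal in a patchy landscape can line allele frequencies up with environment. The latent factors absorb broad structure, genomic control addresses remaining overall inflation, and the histogram shows whether that calibration is plausible. Neither correction is perfect, but persistence across adjacent K values and population omissions argues against a lucky model choice or one unusual site.

Next we can ask whether the pools measure frequency comparably. Unequal DNA contributions add error that duplicate libraries from the same pool would share, but with 40 plants per pool, that should mostly be noise unrelated to environment. Mapping bias could differ among populations and affect neighbouring SNPs together. Your depth and mapping filters and repeat masking address its main sources, and nothing here suggests that the remainder follows climate or soil.

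Correlations of 0.8 would worry us if we wanted to name the responsible variable, because individual coefficients become unstable. The full-model F-test asks whether the six variables explain frequency jointly, so that ambiguity does not undermine it. With 30 populations and a handful of factors, we have roughly 20 residual degrees of freedom, which mainly risks missing weak associations.

Finally, neighbouring SNPs are linked, so we should not count them as independent confirmations, and an unmeasured habitat feature could be the real selective agent. Both would threaten a claim about a causal variant or a particular driver. Your wording treats the cluster as one region, claims only association, and leaves adaptation to be tested in the common garden.

I would go ahead as planned and report it as a candidate region associated with the measured environment. Some risk of a false positive from residual structure remains, but the word candidate conveys that, and I am fairly confident the interpretation is sound.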